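An empty agar plate seems to prove that no bacteria have escaped their engineered dependence on a cell-wall ingredient. Yet ordinary plates undercount escapees, probably because weak-walled cells burst before forming colonies. A protective medium recovers more of them.

Similarly, an enzyme domain that activates amino acids can be silent in an isotope-exchange assay, probably because the assay needs a reverse reaction that the domain barely performs. A forward-only assay can detect it. Each original test carries an unnoticed second hurdle.

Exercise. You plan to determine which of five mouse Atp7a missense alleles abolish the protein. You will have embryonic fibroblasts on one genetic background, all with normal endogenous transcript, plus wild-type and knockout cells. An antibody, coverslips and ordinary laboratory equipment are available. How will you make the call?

Solution. Ask whether a candidate method requires anything besides presence, since that would turn some positives into blanks. Staining for this copper pump in human fibroblasts requires concentration in the trans-Golgi network, just as plating requires growth and exchange requires reversal. Suspect the same in mice, where dispersed variants could then be miscounted as nulls.

As with the enzyme, choose a measurement without the hurdle. Run a Western blot on all five lines beside both controls, because a lysate reports protein wherever it resided. If you also stain, treat a blank with normal transcript as suspected failure of Golgi localisation. A normal band would confirm that reading, while a weak or absent band would point towards degradation.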